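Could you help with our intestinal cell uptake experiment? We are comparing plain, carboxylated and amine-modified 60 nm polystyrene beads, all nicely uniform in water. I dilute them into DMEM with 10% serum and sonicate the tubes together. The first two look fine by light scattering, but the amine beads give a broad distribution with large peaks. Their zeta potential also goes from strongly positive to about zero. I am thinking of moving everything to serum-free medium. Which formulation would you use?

A sonication step that suits plain and carboxylated beads can create aggregates of aminated ones in medium containing serum. Losing charge does not prove that the serum is responsible, since these beads can remain mostly single at first when simply vortexed. Keep your medium until you have looked at an unsonicated sample.

Make a fresh dilution of each type and divide it between two tubes. Vortex one, sonicate the other, and size them straight away, along with medium alone. Should the large peaks appear only after sonication, leave that step out. Should both tubes be bad, then examine the medium, bead concentration and stock. This behavior is documented for few conditions, so your size and medium need the test.

Use whichever handling is mildest while reliably giving one main peak near bead size and a polydispersity index of roughly 0.2 or less. It may differ between surfaces. Verify mostly single beads by electron microscopy. Finally, mix the amine beads right before dosing and size them again when exposure ends, because slow clustering can affect late readings.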